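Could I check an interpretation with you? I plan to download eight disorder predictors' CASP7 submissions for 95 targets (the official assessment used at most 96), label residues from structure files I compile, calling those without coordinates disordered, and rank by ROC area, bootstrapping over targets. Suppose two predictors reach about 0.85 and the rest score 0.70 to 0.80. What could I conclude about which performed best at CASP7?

Your reference differs from the assessors' in both targets and labels, so I would first ask whether that could reorder the predictors. Losing one target in 96 should barely move a pooled ROC area, unless it holds an unusually large share of the disordered residues. Labels could differ through your choice of chain or structure, but missing coordinates is essentially the CASP criterion. Shared label errors need not cancel, since methods treat termini and long gaps differently. Still, with sequences correctly aligned to the crystallised constructs, I would expect shifts of roughly 0.01 or 0.02. That could swap neighbours, but is unlikely to close a gap of 0.05 or more.

Predictors might also have skipped different targets and so faced tests of different difficulty. A few omissions would matter little, and your downloads will show whether you need to compare on a common subset.

You could reasonably conclude that those two were the best of your eight on the CASP7 targets by ROC area, provided the paired bootstrap differences exclude zero, as is likely for gaps this size. Treat them as joint leaders unless their own paired difference separates them. The ranking covers the entrants you downloaded, with disorder defined as missing coordinates.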